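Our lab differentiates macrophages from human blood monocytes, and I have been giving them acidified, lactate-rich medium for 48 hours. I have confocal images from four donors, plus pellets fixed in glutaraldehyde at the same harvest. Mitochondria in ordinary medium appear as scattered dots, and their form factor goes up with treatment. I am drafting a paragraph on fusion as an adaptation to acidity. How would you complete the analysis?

These scores come from software outlining blurred fluorescent objects and calculating perimeter²/(4π × area). A dot gives roughly 1. A dot budding off a fragment gives more, so your increase could accompany fission.

Use the pellets to settle the direction. Have them sectioned for electron microscopy, and measure the maximum edge-to-edge diameter of about 100–150 mitochondria per condition, drawing on every donor. Compare the distributions and each donor's means. If treated profiles are smaller, write "consistent with fragmentation." Argue for elongation only if they are longer and your images show continuous tubules.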